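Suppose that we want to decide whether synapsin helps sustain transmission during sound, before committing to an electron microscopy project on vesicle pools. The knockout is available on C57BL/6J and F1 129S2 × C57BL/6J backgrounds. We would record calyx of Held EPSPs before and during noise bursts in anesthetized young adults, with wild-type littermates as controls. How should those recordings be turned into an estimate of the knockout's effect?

Each cell yields depression D = 1 − S/B, where S and B are its mean maximum EPSP slopes during the burst's last 50 ms and before sound.

If a fraction f of each genotype's cells fires spontaneously below 20 Hz, the genotype difference is:

ΔD(pooled) = f × ΔD(quiet) + (1 − f) × ΔD(fast).

In wild-type C57BL/6J, f is about one half and quiet cells depress most. Pooling would therefore halve any effect confined to them. The faster-firing hybrids offer hardly any depression to compare. Use young C57BL/6J, and estimate synapsin's effect separately below and above 20 Hz.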